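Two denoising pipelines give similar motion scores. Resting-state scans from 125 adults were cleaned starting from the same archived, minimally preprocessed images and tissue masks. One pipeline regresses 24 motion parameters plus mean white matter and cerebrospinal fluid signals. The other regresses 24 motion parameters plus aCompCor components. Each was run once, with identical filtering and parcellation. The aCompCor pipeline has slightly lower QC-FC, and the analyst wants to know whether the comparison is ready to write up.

A close ranking from single runs is unsafe when a pipeline contains a randomly initialized step such as ICA-AROMA. Its variation persists across a whole cohort, and subsequent DiCER enlarges it. Such pipelines need about ten repetitions from the ICA onward, reported as a mean and range.

Here, both pipelines are deterministic and start from fixed files. Although aCompCor extracts components, it uses ordinary principal component analysis, which yields the same cleaned data from the same inputs. Rerunning would reproduce the existing numbers, so one run each is sufficient. Complete the usual comparison.

1. Confirm that both sets of matrices cover the same participants and are matched to the correct motion records.
2. For every edge in each pipeline, correlate connectivity with mean framewise displacement across participants. These correlations are the QC-FC values.
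3. Summarize them by their signed mean and their median absolute value. A mean near zero can conceal large positive and negative correlations.
4. Estimate sampling uncertainty. Draw 125 participants with replacement, use that same draw for both pipelines, and recalculate the difference in each summary. Do this a few thousand times, and take the 2.5th and 97.5th percentiles as a 95% interval.
5. Calculate the rank correlation between QC-FC and the distance between regions, since leftover motion often affects short and long connections differently.
6. Check that useful signal survives, for example by comparing connectivity within and between established networks. A pipeline can lower QC-FC by removing neural signal along with the noise.

Write up the single-run values with the bootstrap intervals. Prefer aCompCor if the interval supports lower absolute QC-FC and the other checks are no worse. If the interval includes zero, state that this sample does not clearly separate the pipelines on that measure.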